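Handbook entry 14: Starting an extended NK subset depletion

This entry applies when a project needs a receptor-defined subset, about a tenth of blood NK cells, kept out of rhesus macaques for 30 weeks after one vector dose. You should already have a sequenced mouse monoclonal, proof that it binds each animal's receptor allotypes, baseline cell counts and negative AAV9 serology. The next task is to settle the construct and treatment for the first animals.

1. Put the unmodified mouse variable domains on rhesus IgG1-LS. Grafting endangers affinity, and rejection rates for heavily mutated HIV antibodies can exaggerate the need for it.
2. Include three miR-142 target sites to curb expression in antigen-presenting cells.
3. Give AAV9 intramuscularly at 3 × 10^12 genome copies/kg. Omit immunosuppressants, which perturb NK cells, since depletion can persist for months without them.
4. Pilot for the full duration, because evidence remains sparse.
5. Reconsider if anti-drug antibodies climb, serum antibody plummets and targets recover. Small, passing rises are compatible with success.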